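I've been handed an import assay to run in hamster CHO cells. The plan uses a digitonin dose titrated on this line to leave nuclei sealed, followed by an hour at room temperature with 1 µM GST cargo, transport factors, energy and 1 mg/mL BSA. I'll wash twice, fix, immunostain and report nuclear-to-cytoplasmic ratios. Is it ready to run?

Most people would ask about excess digitonin, but the titration covers that.

What bothers me is the assumption that a porous solid gives back whatever soaks into it. Such materials offer so many small attractions that proteins can stay behind. Cotton used to collect salmon mucus lowers its measured immune proteins, probably for this reason. My equivalent is the meshwork of extracted cytoplasm. I suspect it will hold cargo through both washes, and if that doubles the cytoplasmic signal, I'll report half the true ratio.

So I'll pilot 0.01% Triton X-100 first. It curbs this sticking a little better than 10 mg/mL BSA, so I can't count on our 1 mg/mL. Although detergent sounds risky, nuclei at this dose still accumulate cargo and keep antibodies out. That rests on one cargo in a human line, so I'll image no blocker, 10 mg/mL BSA and Triton identically. I'll also stain for PARP without further permeabilization. If nuclei stay blank after the hour, stain after 0.25% Triton, and sit in cleaner cytoplasm, the trace detergent stays.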